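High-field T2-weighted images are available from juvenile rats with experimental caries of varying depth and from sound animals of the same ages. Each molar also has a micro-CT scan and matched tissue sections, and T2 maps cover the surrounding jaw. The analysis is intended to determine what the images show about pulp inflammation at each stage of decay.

Classification will depend on how far brightness extends and whether focal darkening appears. Scoring any bright horn as edema would make most healthy teeth positive, and peak signal does not detectably increase with lesion depth.

After micro-CT staging, age-matched sound molars will define the expected bright region. Animals under six weeks will form a separate stratum because their apices may be open.

Across adjoining slices, high signal limited to the horn will be deemed uninformative about early pulpitis. Extension into more of the coronal pulp will be interpreted as probable spreading inflammation. Signal loss surrounding an exposure will be interpreted as probable severe inflammation.

To quantify that loss, the highest value in a small pulp region below the lesion will be divided by the highest deep masseter value on that slice, with muscle stability verified by T2 mapping.

Because diagnostic accuracy is unknown, we will test the scheme on unused sound teeth and against CD43 and CD68 staining. Only tissue sections will establish early disease.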